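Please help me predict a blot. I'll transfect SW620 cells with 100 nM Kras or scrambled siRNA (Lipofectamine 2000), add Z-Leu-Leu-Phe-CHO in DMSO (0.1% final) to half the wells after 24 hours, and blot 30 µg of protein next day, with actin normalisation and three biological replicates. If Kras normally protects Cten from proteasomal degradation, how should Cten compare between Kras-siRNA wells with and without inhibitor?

Z-Leu-Leu-Phe-CHO is a cell-permeable peptide aldehyde that blocks the proteasome's chymotrypsin-like activity, so proteins destined for degradation accumulate as synthesis continues. If Kras protects Cten, knockdown will speed Cten's destruction, and an effective inhibitor dose will counter that during the final day. The DMSO could mislead only by shifting Cten about as much as the knockdown does, which is unlikely from a day at 0.1%.

Cten should therefore be higher, relative to actin, in Kras-siRNA wells with inhibitor than in those without, recovering towards the scrambled-control level, though perhaps not fully. Scrambled wells should show a smaller fold increase, because their Cten is already protected.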